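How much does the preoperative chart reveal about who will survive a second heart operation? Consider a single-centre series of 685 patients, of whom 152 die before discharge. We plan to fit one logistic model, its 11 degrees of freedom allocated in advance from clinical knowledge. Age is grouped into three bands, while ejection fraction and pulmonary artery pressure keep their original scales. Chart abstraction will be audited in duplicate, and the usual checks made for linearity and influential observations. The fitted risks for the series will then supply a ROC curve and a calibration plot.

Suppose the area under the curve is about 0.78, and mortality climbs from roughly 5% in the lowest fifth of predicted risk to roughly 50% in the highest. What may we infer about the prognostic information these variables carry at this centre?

My first thought is that the model is being judged on the patients who trained it, so some of its performance will be fitted noise. How much? There are 152 deaths for 11 degrees of freedom, about 14 each, and the terms were fixed beforehand, so no hidden search adds to the flexibility. With a signal this strong, I would roughly expect optimism of 0.02 in the area under the curve and coefficients about 10% too large. Undermining the conclusion would take several times that much.

I also wonder how much the calibration plot proves. A logistic model matches its own overall death rate by construction, so agreement here says little about calibration elsewhere. But each fifth holds 137 patients, giving about 7 deaths at the bottom against nearly 70 at the top. Modest shrinkage would leave most of that gap intact.

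I would infer that these preoperative variables carry substantial prognostic information at this centre, separating groups well below and well above the overall mortality of 22%. Bootstrap correction would probably give an area of roughly 0.76, with slightly less extreme risks. That supports useful local risk stratification, although individual outcomes remain uncertain.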